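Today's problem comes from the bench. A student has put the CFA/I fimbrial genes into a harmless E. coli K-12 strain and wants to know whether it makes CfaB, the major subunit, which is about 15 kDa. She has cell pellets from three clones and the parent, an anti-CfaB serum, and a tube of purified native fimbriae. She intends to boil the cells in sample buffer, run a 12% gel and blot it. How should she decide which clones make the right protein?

She should compare her clones with purified fimbriae mixed into parent lysate, and that mixture belongs on her very first gel.

You might expect the pure fimbriae to be enough, since identical denatured proteins ought to travel together. But mobility also depends on what else is in the well. Whole-cell lysate can slow CfaB, leaving its band above the purified protein. If she insists on a match to the pure lane, she could discard three good clones.

Here is the procedure. First, grow the parent and clones under the same conditions, and prepare lysates with equal cell equivalents per lane. Second, add purified fimbriae to part of the parent lysate before the sample buffer goes in, aiming for a band about as strong as those from the clones. Third, load pure fimbriae, spiked parent, the clones and plain parent side by side. Fourth, measure the gap between the pure and spiked bands. That is the shift due to lysate. Its size is not well established, so repeat runs must set her tolerance. Fifth, accept a band that aligns with the spiked standard and is missing from the plain parent. She should tell her colleagues that both bands may sit a little high while staying near 15 kDa.

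What if the call is close? She can add standard to the clone's own lysate. One stronger band supports a lysate effect, whereas a persistent doublet suggests incomplete processing or degradation. She can also mix a fixed amount of standard with less and less parent lysate to see whether the gap closes.

Keep the limits in mind. The standard must be mature and untagged, because spiking cannot cancel a tag's mass. The evidence covers one protein in one laboratory's gels, and the responsible component is unknown, so trust your own spiked lane. Finally, showing surface display takes antibody agglutination or immunogold microscopy.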